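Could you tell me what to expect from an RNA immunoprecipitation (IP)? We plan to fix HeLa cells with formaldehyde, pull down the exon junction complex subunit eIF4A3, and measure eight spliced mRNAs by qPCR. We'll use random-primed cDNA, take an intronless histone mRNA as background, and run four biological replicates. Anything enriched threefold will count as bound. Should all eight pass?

That depends partly on your zero, which is another RNA from the same cells, presumed to take no part. Whenever a baseline has some of the activity being measured, correcting for it removes real signal. An antiviral coating can seem useless beside bare steel, because during long wet contact the steel itself cuts recovery of some viruses.

Your histone message could be the steel. Although splicing deposits the complex, eIF4A3 and its partner Casc3 crosslink to single-exon RNAs above control levels, histone RNAs included. If your reference were fourfold above true background, a target at eightfold would read as twofold, and you would call it unbound.

So don't assume that intronless means negative. Labs' results are mixed, and your reference may prove fine, but you need to test it. Split each lysate into input, eIF4A3 IP and an IP with an equal amount of matched IgG. Measure every amplicon in all three, and divide its percent input in the specific IP by its own percent input with IgG. Treat the histone mRNA as a ninth target. Accept it as a negative only if it sits near IgG and its recovery holds steady after confirmed eIF4A3 depletion.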